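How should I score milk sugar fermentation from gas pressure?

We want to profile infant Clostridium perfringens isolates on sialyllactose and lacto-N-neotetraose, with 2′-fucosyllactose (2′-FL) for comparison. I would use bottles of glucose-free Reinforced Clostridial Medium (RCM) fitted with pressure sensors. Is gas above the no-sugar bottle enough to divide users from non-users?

You need a second medium and a direct look at the sugars. On 2′-FL, C. perfringens can pass for a non-user in RCM while the very same strain consumes it in yeast-Casitone (YC). A quiet sensor cannot tell you what the isolate would do elsewhere. That contrast hasn't been demonstrated for your other two sugars, so let paired media answer the question.

For YC, follow the YCFA recipe minus fatty acids and the usual sugars. Set up 48 h bottles with and without each substrate, using 1% for 2′-FL. Add sterile controls and a proven consumer of each. Compare spent media with the intact sugars and their breakdown products by chromatography. Call an isolate a user when substrate drops and growth or acids beat its no-sugar bottle. Trust a non-detection only if the proven consumer worked.

Before chasing a 2′-FL negative through more broths because it carries GH95, see whether that fucosidase has an export signal and whether a fucosyllactose transporter is present. An intact gene plus either is the main reason to continue.

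Run all three sugars in both media and report each medium separately.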